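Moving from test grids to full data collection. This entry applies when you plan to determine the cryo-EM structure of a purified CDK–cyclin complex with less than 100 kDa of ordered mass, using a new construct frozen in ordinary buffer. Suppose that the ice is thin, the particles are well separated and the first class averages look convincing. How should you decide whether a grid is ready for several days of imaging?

A quick approval based on class averages could pass a grid whose particles nearly all face one way, yielding a smeared map days later. Extreme bias of this kind can occur with truncated CDK11B–cyclin L2–SAP30BP. The evidence is limited to that complex, so check your own as follows.

1. Process at least 500 movies with live 2D classification and 3D refinement. Examine the angular distribution and directional Fourier shell correlation. Uneven views are acceptable if they fill Fourier space.
2. If there are gaps, freeze one protein batch in one session with and without 200 µM of the 21-residue "cryo-peptide" published for that complex. Add it on ice, and make at least two otherwise identical grids per condition. Do not substitute a similar peptide. The control matters because even this peptide's contribution is not established.
3. Record about 500 movies per grid in similar ice, and repeat both measurements at equal particle numbers.

Use plain grids if their coverage is adequate, and peptide grids if only those pass. If both fail, move to detergent, a support film, another construct or tilting.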